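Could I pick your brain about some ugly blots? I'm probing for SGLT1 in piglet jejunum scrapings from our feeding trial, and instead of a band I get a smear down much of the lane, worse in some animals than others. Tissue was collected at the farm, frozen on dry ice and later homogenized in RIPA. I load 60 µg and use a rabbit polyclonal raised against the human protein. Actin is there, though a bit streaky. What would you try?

My best bet is proteolysis. Jejunum is coated in pancreatic proteases, and variable collection times would explain both the differences between animals and the streaky actin. Boiling and overloading could be adding to it.

Re-extract one good and one bad sample. Powder the tissue frozen and homogenize straight into cold buffer with double-strength inhibitor cocktail, 1 mM fresh PMSF and 5 mM EDTA. Sonicate briefly, clear, and promptly add sample buffer. Run 15 to 20 µg beside the old extracts, comparing 37°C for 20 minutes with boiling, and stain with Ponceau. Expect a broad band around 70 to 75 kDa.

- Smearing below that, with loss of large proteins on Ponceau, indicates degradation. If fresh extracts are no better, the damage probably preceded freezing.
- Smearing upward after boiling indicates aggregation, so stay at 37°C.
- Smearing despite clean Ponceau lanes suggests antibody background. Run a secondary-only blot and check the immunogen against the pig sequence.

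If it stays messy, prepare brush border membranes by magnesium precipitation and load 5 to 10 µg. Normalize to total protein, and check that degradation does not track with diet group.

At the next collection, flush segments with ice-cold saline containing inhibitors, scrape on ice and freeze small portions in liquid nitrogen within minutes.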